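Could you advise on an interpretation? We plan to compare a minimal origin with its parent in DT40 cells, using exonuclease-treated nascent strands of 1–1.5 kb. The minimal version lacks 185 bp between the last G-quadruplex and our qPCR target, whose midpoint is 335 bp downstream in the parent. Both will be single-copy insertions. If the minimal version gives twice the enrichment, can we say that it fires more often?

I would hold off, because your edit changes where you measure as well as what you are testing. Whenever groups are sampled from different parts of something uneven, the contrast includes that unevenness, even if nothing else has changed.

Fly geneticists face this when they score how much developing wing tissue is occupied by slow-growing cells. Females score higher, for reasons nobody knows, so an excess of females in one group can imitate a successful treatment.

Your uneven thing is the nascent strand peak. You would read the parent at 335 bp and the minimal origin at 150 bp, where the signal is higher. Two equally active origins could give just the result you describe.

Strand length doesn't protect you: a shift of under 200 bp can be worth about twofold, although that estimate rests on little evidence. Design a second pair 185 bp further downstream for the minimal origin, restoring the 335 bp distance. Calibrate each pair on genomic DNA from its line and normalise to a strong endogenous origin. Then profile two independent clones of each, and claim more frequent firing only if the advantage holds at several matched distances.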